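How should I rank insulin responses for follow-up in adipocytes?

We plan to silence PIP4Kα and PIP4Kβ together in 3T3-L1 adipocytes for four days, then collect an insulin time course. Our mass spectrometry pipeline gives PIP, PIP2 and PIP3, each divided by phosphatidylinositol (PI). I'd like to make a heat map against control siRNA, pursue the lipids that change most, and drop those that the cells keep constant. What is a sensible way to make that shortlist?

Look at PI alone before you rank anything. You are suppressing lipid kinases for days, and every square of your heat map will be divided by a lipid from the same pathway.

In MCF10A cells, combined PIP5Kα/γ knockdown lowers PI per sample with no significant viability loss. Your enzymes and cells are different and might behave differently, but a similar shift could reorder your list. With a fifth less PI per cell, an unchanged lipid appears 25% higher and gets pursued, while one that really fell by a fifth appears constant and gets dropped. Neither replication nor spiked standards will correct that.

Here is how I would proceed.

1. Decide what size of change earns follow-up, and how large a PI shift would move a lipid across that threshold.

2. Run at least three matched experiments. Correct PI only against its internal standard, and calculate a confidence interval for knockdown relative to control at each time point. Include the stimulated samples, since PI can move transiently, as it does with EGF after PIP5Kγ knockdown in MCF10A cells.

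3. If the intervals exclude a shift that matters, keep the precise PI ratios and rank by log fold change. Compensation is then a reasonable interpretation of a maintained lipid.

4. If they don't, try an independent input measure, such as total protein. Whether a drop came from PI-poor cells or merely from fewer cells, the PI signal alone couldn't vouch for your ratios, so this step is the same. Check that the substitute can resolve your threshold. In the PIP5K double knockdown, protein and other phospholipids are too noisy for changes of around 20%.

If neither denominator qualifies, label those comparisons undetermined and leave them unranked. Then try a 30-minute PIP4K inhibitor dose series against vehicle before adding insulin, checking PI again along with insulin receptor phosphorylation. Shortlist the changes that pass those checks and repeat with a second compound.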